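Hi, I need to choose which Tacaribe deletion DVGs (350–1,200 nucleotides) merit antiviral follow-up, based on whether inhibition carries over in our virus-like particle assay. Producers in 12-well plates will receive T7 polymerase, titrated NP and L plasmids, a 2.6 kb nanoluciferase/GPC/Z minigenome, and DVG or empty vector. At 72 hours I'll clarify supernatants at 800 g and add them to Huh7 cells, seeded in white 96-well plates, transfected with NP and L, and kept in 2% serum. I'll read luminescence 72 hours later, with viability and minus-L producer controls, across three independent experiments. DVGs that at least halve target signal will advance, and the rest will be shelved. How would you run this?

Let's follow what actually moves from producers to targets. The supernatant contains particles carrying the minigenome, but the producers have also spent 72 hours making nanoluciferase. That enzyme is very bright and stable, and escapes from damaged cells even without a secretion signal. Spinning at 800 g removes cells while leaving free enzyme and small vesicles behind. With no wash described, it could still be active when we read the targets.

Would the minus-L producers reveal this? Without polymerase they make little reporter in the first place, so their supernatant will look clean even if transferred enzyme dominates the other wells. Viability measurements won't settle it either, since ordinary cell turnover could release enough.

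Washing after entry should remove most of that enzyme. But would the light made by the targets themselves still respond to a DVG? Deletion genomes probably inhibit by competing for NP and L, which is a reason to keep both limiting in producers. Your targets get a fresh supply, with no titration described. That could relieve the competition and amplify a reduced minigenome input towards the control level, so we would risk shelving DVGs that work. Particles carry their own NP and L, and with such a bright reporter those may be enough.

I would make two changes. Split each supernatant between untransfected and NP/L-transfected targets, and wash both after a few hours. Within each set, divide DVG signal by empty-vector signal, and apply your halving rule to the untransfected cells, provided their control clearly exceeds the minus-L background and falls on dilution. A DVG that inhibits only there should still advance.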